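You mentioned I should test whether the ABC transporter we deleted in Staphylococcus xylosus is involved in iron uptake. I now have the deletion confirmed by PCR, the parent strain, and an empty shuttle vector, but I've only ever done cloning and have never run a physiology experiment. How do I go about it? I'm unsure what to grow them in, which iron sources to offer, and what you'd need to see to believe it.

Compare parent and mutant growth under iron restriction, offering one iron source at a time. Start cloning the deleted genes with their native promoter into your shuttle vector now, because you'll want parent with empty vector, mutant with empty vector, and complemented mutant.

Grow them in plain RPMI, and use plasticware throughout. First check that both strains grow equally with 20 to 50 µM FeSO4. If yield is poor even with iron, add purified amino acids. The usual supplement, 1% casamino acids, can contain catechol-like iron carriers that staphylococci take up, so your "nothing added" wells may already hold a transporter substrate. If you need it, use one lot, stir the stock with Chelex for two hours and filter it, though this may leave the carriers behind. Then titrate 2,2'-dipyridyl from 0 to 500 µM and choose a level that cuts the parent's growth to about a quarter or less, with rescue by excess iron. If RPMI still supports poor growth, use Chelex-treated TSB with magnesium, calcium and iron-free trace metals restored.

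Preculture overnight without added iron or dipyridyl, wash twice, and inoculate 200 µL wells at OD600 0.01. Read every 30 minutes for 24 hours at 30 to 37 °C with shaking. Use triplicate wells and cell-free blanks, and put water in the edge wells. Keep antibiotic in the precultures but leave it out of the assay.

Offer FeSO4 and ferric citrate at 1 to 20 µM, iron-loaded ferrichrome or desferrioxamine at 1 to 10 µM, and hemin at 0.1 to 2 µM, since more can be toxic. Filtered supernatant from iron-starved parent supplies its own siderophores. Let the annotation guide your priorities: Fhu-like suggests hydroxamates, Hts or Sir suggests staphyloferrins, and Sst suggests catechols (try 50 µM norepinephrine). A Sit or Mnt resemblance means you should test manganese too.

I'd believe it if the mutant grew normally with plentiful iron, gained less than the parent from a particular source (each against its own no-addition wells), and recovered with complementation, in three experiments from separate colonies. That supports a role in iron acquisition, while showing transport directly takes an uptake assay with labelled iron. No difference wouldn't rule it out, because staphylococci have overlapping systems. In that case, check by RT-qPCR whether iron starvation induces the genes, and consider a double mutant.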